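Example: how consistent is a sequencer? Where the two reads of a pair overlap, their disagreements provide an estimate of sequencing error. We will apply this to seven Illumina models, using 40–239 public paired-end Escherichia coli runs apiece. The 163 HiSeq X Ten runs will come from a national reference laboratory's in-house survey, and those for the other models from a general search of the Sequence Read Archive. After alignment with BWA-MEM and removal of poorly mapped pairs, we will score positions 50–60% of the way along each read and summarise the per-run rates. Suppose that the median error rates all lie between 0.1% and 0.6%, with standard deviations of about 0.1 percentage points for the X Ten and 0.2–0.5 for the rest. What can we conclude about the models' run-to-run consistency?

At face value, the X Ten looks the most consistent, with a standard deviation between a half and a fifth of those of the other models. With 163 runs, its spread is reasonably well estimated. However, we need to ask what was free to vary within each set of runs.

All the X Ten runs come from one laboratory's survey. They are likely to share a library protocol, insert size range, loading practice, staff and data processing, along with a limited set of machines and reagent lots. Some may even be samples multiplexed on the same flow cell. The other models' runs come from a general archive search, so their spread can also include differences between laboratories in all these respects.

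Could that account for a gap this large? Loading density affects base calling, insert size determines which cycles of the two mates are compared, and trimming before submission removes poor bases. Together, these could plausibly shift the rates by a few tenths of a percentage point. If every model had a within-laboratory standard deviation of 0.1 points, a between-laboratory standard deviation of roughly 0.2–0.5 would reproduce the whole pattern. The bias favours the X Ten, and neither filtering poorly mapped pairs nor scoring the middle of the reads removes it.

A fair comparison would group runs by submitting laboratory and compare within-laboratory spreads across models, using similar libraries and separate flow cells. Assessing the X Ten across laboratories would require runs from several more centres.

We can conclude that the X Ten gave consistent results in this one survey, and that archived runs from the other models vary considerably. We cannot conclude that the X Ten is the more consistent instrument, because the model is confounded with the source of its data.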